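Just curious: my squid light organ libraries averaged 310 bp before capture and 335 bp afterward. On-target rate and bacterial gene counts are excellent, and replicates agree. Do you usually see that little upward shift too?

Yes, a small upward shift like that is common after capture, and 25 bp is nothing to worry about. Longer fragments have more chance of overlapping a bait well enough to survive the washes, and the extra bead cleanups trim away some of the shortest molecules. With excellent on-target rates and agreeing replicates, I wouldn't change anything. Just use the 335 bp figure when calculating loading molarity for the captured libraries.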